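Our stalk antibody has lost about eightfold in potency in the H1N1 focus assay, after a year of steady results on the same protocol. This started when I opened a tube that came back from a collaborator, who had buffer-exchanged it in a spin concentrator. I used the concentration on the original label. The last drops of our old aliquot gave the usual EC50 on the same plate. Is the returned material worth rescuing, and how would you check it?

Probably yes, because the likeliest problem is that the tube holds less antibody than the label says. Spin concentrators can lose a lot on the membrane, especially with small amounts, and the sample may have been made up to a larger volume. Your old aliquot working on the same plate clears the assay.

Spin the tube at about 15,000 g for ten minutes, look for a pellet, and measure the supernatant's A280 against the new buffer. IgG at 1 mg/ml reads about 1.4. If it's roughly eightfold low, recalculate your EC50 with the measured value. If that lands within about twofold of normal, relabel it and carry on. Ask the collaborator for the buffer, final volume and any additives, since BSA would make A280 misleading. With carrier protein, or below about 0.1 mg/ml, use an IgG ELISA instead.

If the concentration doesn't explain it, the next suspect is aggregation or damage from overconcentration, drying or freezing in the new buffer. Haze or a raised A320 is a quick hint, and analytical size exclusion is the best test. If there is a good monomer peak, collect it and retest. Poorly tolerated buffer is fixed by dialysis into PBS, although that won't reverse damage already done.

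If you find plenty of monomeric IgG that still underperforms, run an HA ELISA at matched concentrations, plus reduced and nonreduced SDS-PAGE. Weak binding or unexpected bands would suggest damage, degradation or a tube mix-up, and I'd replace it. I'd also replace it if too little remains to survive a cleanup, or if it has to serve as a reference standard.

Work out the total mass left before doing anything elaborate, and avoid concentrating it again if it's usable as is. Store it in small aliquots in low-binding tubes, and keep any trace of the old aliquot for the ELISA comparison.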